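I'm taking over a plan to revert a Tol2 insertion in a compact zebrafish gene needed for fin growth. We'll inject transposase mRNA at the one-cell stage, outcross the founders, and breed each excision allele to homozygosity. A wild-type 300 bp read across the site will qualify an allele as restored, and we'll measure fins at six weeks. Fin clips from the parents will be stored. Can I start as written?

The claim covers a gene, while the evidence covers only the seam where two broken ends were joined. Cells sometimes rebuild a stretch of DNA in making such a join, and probably can miscopy something well away from it. Reading the seam alone would then overcount restored alleles.

I know that fly P-element excisions can leave no remnant and still carry an indel of a few bases 1–2 kb out. That rests on little evidence, and for Tol2 in fish it's only a reason to check. Still, if one of my supposedly restored alleles gave short fins, I'd blame a linked mutation and might abandon the right gene after months of breeding.

I'll amend the genotyping first. No allele gets called precise until I've sequenced homozygotes across the whole gene and promoter, with overlapping amplicons extending at least 2 kb each way. Normal bands get sequenced too. Zebrafish are highly polymorphic, so my comparison must be the insertion-bearing parental chromosome, using those stored clips. I'll confirm any new change with an independent PCR, and base the reversion test on alleles whose flanks match the parent throughout.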